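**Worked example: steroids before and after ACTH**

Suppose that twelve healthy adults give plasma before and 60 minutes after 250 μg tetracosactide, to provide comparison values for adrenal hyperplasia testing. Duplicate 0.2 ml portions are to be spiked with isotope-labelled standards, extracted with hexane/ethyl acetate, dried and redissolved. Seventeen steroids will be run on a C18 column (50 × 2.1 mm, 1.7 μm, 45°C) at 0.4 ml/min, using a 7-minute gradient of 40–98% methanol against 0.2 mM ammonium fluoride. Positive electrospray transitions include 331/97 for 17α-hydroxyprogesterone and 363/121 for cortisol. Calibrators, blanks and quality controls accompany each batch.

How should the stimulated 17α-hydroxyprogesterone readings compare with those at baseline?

The 331/97 transition is not unique to 17α-hydroxyprogesterone. Its isomers 11-deoxycorticosterone, 16α-hydroxyprogesterone and 11-hydroxyprogesterone can also respond, so selectivity depends on chromatography. Seven minutes on a 1.7 μm C18 column with methanol is normally enough to separate them, and the labelled standard marks the correct peak.

Even partial overlap would not change the direction of the result. In healthy adults these isomers are generally less abundant than 17α-hydroxyprogesterone. Deoxycorticosterone, usually the closest neighbour, is roughly 0.1 ng/ml or less at baseline and a few tenths after stimulation. Because the isomers also tend to rise with ACTH, they would neither conceal the response nor account for most of it.

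The stimulated readings should therefore be clearly higher, typically by about two- to fourfold. Rough values are 0.3–1 ng/ml at baseline and 1–3 ng/ml at 60 minutes, with a higher starting point and smaller proportional rise in luteal-phase women. ACTH increases flow through the cortisol pathway, but intact 21-hydroxylase limits precursor accumulation, keeping healthy adults well below the roughly 10 ng/ml that suggests nonclassic 21-hydroxylase deficiency.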